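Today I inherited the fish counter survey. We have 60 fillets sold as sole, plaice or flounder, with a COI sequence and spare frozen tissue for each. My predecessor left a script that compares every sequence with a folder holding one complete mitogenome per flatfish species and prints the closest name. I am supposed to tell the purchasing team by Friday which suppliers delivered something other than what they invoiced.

Before I accuse a supplier, I need to test the names in that folder. With one record per species, a wrong label passes straight into my report, even at 100% identity. Full length is no protection: in ticks, the 16S region of mitogenome JN248424.2, labelled Ixodes ricinus, matches I. acuminatus.

I will list the fish that could plausibly be on the counter, including cheap substitutes and synonyms, and find several independent COI sequences from identified whole specimens for each. An absent species could never challenge a bad hit.

Then I will cut references and queries to our amplicon, align them, and run a maximum-likelihood tree with bootstraps. Each mitogenome must fall among vouchers of its own species to stay in the folder. Strays go on hold, since they could be errors or real lineages.

Fillets offer little morphology, so I will confirm disputed ones with a second marker. Plaice and flounder hybridise, which calls for a nuclear one. Before rerunning the survey, I will test the revised folder on known fish that it does not contain.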